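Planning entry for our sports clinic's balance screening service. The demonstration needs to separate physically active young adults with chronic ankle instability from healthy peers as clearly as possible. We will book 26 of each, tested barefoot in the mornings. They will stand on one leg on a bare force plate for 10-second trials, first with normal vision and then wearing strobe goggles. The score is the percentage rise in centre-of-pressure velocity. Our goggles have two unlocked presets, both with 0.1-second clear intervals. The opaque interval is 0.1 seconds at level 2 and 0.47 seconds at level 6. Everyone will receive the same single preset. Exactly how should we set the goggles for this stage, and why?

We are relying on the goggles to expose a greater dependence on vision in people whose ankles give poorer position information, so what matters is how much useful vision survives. Both presets fix the clear interval at 0.1 seconds, so lengthening the blackout also slows the flicker. Level 2 blocks half the time at 5 Hz, while level 6 blocks about 82% at 1.75 Hz. Can we judge useful vision from open time alone, then? Rapid interruptions might be as unsettling as long ones, so we cannot treat these presets as a low and a high dose.

That is as far as the timings take us. The rest has been observed experimentally and could not have been predicted. Healthy people standing on one leg on a firm plate tend to sway about equally at both settings. Unstable ankles may fare worse at the faster one, although the evidence is limited, testing order may play a part, and the reason is unknown. A few volunteers trying both in alternating order would expose the plateau.

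We should give everyone level 2, 0.1 seconds clear and 0.1 seconds opaque. We can expect separation at least as clear and perhaps clearer, while level 6 risks making the groups look alike.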